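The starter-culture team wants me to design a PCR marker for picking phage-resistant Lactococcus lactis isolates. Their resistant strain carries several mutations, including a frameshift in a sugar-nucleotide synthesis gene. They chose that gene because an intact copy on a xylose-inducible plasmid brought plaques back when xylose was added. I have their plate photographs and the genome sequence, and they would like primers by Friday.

The inducer is a sugar, and the candidate gene handles sugars. Xylose might restore infection by itself, leaving my marker tied to an unproven mutation. Such rescue needs neither a mapped bypass nor measurable polysaccharide recovery, though I cannot say whether it happens in Lactococcus.

Before ordering primers, I will titer the phage on the sensitive parent and on the resistant strain carrying either empty vector or the gene, with and without xylose. Only sensitivity beyond the empty-vector strain's on xylose counts for the gene. If the two match, I will retest using its own promoter.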